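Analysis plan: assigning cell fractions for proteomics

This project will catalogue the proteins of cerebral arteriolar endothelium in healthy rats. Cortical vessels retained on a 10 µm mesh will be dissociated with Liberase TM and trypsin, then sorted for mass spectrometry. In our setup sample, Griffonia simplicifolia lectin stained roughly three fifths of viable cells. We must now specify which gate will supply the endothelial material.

Convention from mouse brain would select the lectin-positive gate, but here that would probably produce a smooth muscle proteome. In such rat digests, the lectin appears to bind smooth muscle while sparing endothelium. We will therefore collect CD31-positive, CD11b-negative cells as endothelium and designate lectin-positive cells lacking both markers as presumptive smooth muscle. Because evidence is sparse and laboratories disagree, a pilot co-stain will test whether lectin and CD31 separate, and quantitative RT-PCR will test the lectin fraction for Acta2 and Myh11 enrichment. Substantial double staining will rule out assignment by lectin alone.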